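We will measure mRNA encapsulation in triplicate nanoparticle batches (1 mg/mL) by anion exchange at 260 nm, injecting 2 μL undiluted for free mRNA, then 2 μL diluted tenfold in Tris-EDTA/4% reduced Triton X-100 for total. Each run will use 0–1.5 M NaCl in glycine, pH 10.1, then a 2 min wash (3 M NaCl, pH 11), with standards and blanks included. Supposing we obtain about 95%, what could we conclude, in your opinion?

Let's follow the material through both injections. The first puts 2 μg of mRNA on the column, mostly inside particles, and the second delivers only 0.2 μg. We calculate encapsulation as one minus the first peak area divided by ten times the second, which assumes the first injection leaves nothing behind.

But lipid particles can stick to frits, tubing and stationary phase through hydrophobic contacts. Our salt and high pH wash should strip bound RNA, but it has nothing to dissolve lipid, and high salt can strengthen that adsorption. We then inject 4% detergent, chosen precisely because it opens these particles. Any RNA it releases joins our total peak.

How much would matter? If just 1% of the first load reappears, we add 0.02 μg to 0.2 μg, inflating the total by 10%. At 10% carryover, the total doubles, and a batch that is really 90% encapsulated reads 95%. We can't know the retained fraction in advance, but a few percent is quite plausible with this wash. Triplicates could share the bias, naked RNA standards wouldn't reproduce the retention, and detergent-free blanks could look clean.

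We might also wonder whether pH 10.1 opens particles during the run. That would increase apparent free RNA, so a peak of only 5% argues against extensive leakage.

We could therefore conclude that most of the mRNA is probably particle-associated, but 95% is likely an overestimate, and free RNA could be understated substantially. Let's inject the Triton diluent alone immediately after an intact sample and look for an mRNA peak, then compare our totals with the expected 1 mg/mL and with disrupted samples run first on a clean system. We should add reduced Triton to the wash and confirm that detergent blanks are clear before reporting 95%.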